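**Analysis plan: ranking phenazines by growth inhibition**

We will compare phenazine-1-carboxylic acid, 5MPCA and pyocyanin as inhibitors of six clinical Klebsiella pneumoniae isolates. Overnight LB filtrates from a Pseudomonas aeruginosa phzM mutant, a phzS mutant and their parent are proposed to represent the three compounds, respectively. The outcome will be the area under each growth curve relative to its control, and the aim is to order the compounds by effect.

A hasty ranking could put 5MPCA last merely because its filtrate contained next to none. Overnight LB supernatants of phzS mutants lack substantial 5MPCA in at least one P. aeruginosa background. Since this is not consistent across laboratories, we will establish composition before analysing growth.

Early and overnight mutant and parent filtrates will undergo LC-MS at m/z 239.0815. So will our default source, E. coli constitutively expressing phzA-G, phzM and T998-frameshifted phzS, grown overnight in LB at 30 °C. Selection will be omitted unless the isolates resist the antibiotic.

Producer filtrate will be tested with aeration at half strength or higher, with 5 mM dithiothreitol, against identically treated empty-vector filtrate. Isolates unable to grow in that control will be reported as uninterpretable. Because the mixtures have unknown concentrations, we will rank preparations and make no claim about molar potency.

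The phzS filtrate will count as a 5MPCA treatment only if it contains a substantial amount, with the phzM filtrate as its comparator. Failing that, verified E. coli filtrate will take its place in the ranking.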